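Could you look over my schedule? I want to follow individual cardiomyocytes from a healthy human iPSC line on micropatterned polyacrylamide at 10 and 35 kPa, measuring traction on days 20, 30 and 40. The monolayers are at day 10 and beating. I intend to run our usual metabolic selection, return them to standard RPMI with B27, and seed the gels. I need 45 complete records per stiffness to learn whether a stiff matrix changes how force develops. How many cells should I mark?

The change that matters most is to keep the cells in the lactate selection medium through day 40. They need no glucose recovery. Restoring glucose gives larger, stronger cells at day 20, but they tend to weaken afterwards and die sooner, especially on stiff gels. You could mistake that for an effect of stiffness alone. Lactate may help by favoring oxidative metabolism.

1. From about day 12, purify for four days in glucose-free RPMI 1640 with glutamine, B27 containing insulin, and 4 mM sodium DL-lactate.
2. Around day 17, replate in that medium with 5 µM Y-27632 and 5% KnockOut Serum Replacement. Remove both additives after 24 hours.
3. Feed with the lactate medium every two days until the end.
4. Divide the final number you need by expected retention. Even in lactate, expect to lose about two thirds on soft gels, so mark about 135 cells at 10 kPa. You will need more at 35 kPa, where a pilot should set the number.
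5. Save the positions and record on days 20, 30 and 40 with 1 Hz pacing. Confirm that each cell follows the stimulus, since those on stiff gels tend to outrun it.
6. Divide each cell's force by its own day 20 force. Summarize with geometric means, because forces are roughly lognormal.
7. Report retention beside those ratios, since the loss of weak cells can look like maturation.

The evidence is limited to one healthy line, and other labs report mixed results. Check it by including a glucose arm in your pilot, at both stiffnesses and all the way to day 40. A pilot that stops at day 20 will probably favor glucose. If you are considering a fatty acid maturation medium, test it against lactate in the same way before switching.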